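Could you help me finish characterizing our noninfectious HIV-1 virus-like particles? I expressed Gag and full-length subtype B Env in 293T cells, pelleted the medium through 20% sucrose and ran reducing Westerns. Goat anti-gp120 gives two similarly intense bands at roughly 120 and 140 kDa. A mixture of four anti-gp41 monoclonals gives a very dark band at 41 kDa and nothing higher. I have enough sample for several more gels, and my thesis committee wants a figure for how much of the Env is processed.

Most people would first compare the two blots, see no gp41 signal in the doublet and label both bands gp120. However, an anti-gp41 mixture can react strongly with the free subunit and fail to reveal gp160, however many antibodies it contains. Precursor can also run near 140 kDa. With your intensities, you could be claiming full processing when only about half is cleaved. Treat the upper band as probable precursor and proceed as follows.

1. Give priority to a parallel blot with an antibody against the membrane-proximal external region (MPER). Use 2F5 at 2 µg/ml if your strain has its epitope. Load Env-free particles and known gp160 in an amount comparable to your upper band. Specific staining of the upper band but not the lower supports precursor, even if faint. If the gp160 control is blank, a blank sample tells you nothing.

2. Denature and reduce an aliquot, digest it to completion with PNGase F, and detect with anti-gp120. Products near 60 and 90 kDa indicate gp120 plus precursor, whereas gp120 glycoforms should merge near 60 kDa. Avoid Endo H, which can leave both species near 90 kDa.

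3. Run lectin blots at about 2 µg/ml for support. GNA should favor the mannose-rich precursor. AAL, which binds fucose, often favors the lower band but may stain both.

4. If the assignment holds, calculate the cleaved fraction as lower/(lower + upper) from background-subtracted, unsaturated anti-gp120 intensities. Never use the gp41 signals for this. Transfer, antibody binding and gp120 shedding make the result approximate.

For now, tell your committee that you have gp120 and putative uncleaved gp160. If the checks agree, report a mixture in the pellet, which contains vesicles as well as particles. This detection failure is unexplained and not established across strains, so your own controls matter, and weak MPER staining makes the assignment only probable.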